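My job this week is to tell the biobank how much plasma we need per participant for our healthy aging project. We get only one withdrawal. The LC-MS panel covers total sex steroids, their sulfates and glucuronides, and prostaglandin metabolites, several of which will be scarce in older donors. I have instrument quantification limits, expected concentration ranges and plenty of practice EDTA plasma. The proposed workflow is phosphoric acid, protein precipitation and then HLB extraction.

The volume I request scales inversely with recovery, so I need to settle the preparation first. Precipitated protein can take bound hormones with it, and phosphoric acid may deepen the loss. Internal standards cannot restore a peak that is too small to quantify.

I'll try replacing the acid with proteinase K. For 500 µL of practice plasma containing standards, that means 10 µL of 20 mg/mL enzyme plus 10 µL of 0.25 M calcium chloride, shaken briskly for 15 minutes at 37 °C. Afterwards come 250 µL of 0.1 M zinc sulfate and 500 µL of cold methanol, cold mixing and centrifugation. Five parts supernatant to three parts water gives roughly 25% methanol for HLB loading.

The gain isn't widely established, so I'll measure it against undigested aliquots, checking native peaks too. At three spike levels, I'll divide raw areas from spiking before preparation by those from spiking afterwards, correcting for the supernatant fraction taken. My request will follow from the most demanding analyte: volume = amount needed in the extract/(lowest expected concentration × fractional recovery × fraction taken).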